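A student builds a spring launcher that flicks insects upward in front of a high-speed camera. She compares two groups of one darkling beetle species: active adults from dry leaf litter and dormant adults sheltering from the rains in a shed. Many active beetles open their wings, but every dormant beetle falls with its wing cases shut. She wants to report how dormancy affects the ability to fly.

**1. Do the recordings show that the dormant beetles are flightless?**

No. The launcher is a mechanical toss, and dormant beetles with working wings may not respond to being thrown at all. Even a perfect recording cannot separate unwilling from unable. Adding a lamp or bait is unlikely to help, because dormant beetles may ignore those too.

**2. What should she film instead?**

She should film their escape from wetness, which rain-avoiding beetles can still flee during dormancy. She half submerges an earthen tile in a tray, leaving a wet top with water on every side, and places about 20 randomly picked beetles on it. They now have a motive to go and no route on foot. She counts fliers out of the total within a fixed period, listing water entries separately.

**3. What can she conclude from that footage?**

Each takeoff proves that the beetle can get airborne, though it says nothing about endurance. Some capable fliers may stay put, and how many is unknown. A claim of wasted muscles would require dissection.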